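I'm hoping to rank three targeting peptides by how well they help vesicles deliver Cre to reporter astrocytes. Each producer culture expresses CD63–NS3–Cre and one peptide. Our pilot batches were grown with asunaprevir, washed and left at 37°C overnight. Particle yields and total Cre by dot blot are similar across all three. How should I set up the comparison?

First remake all three batches without asunaprevir. Your dot blot includes anchored Cre, and inhibited batches stay almost wholly tethered despite washing and warming, so good peptides could look inactive. Uninhibited NS3 apparently cuts slowly enough to permit both sorting and release. Harvest at 48 hours, purify cold and skip the warm step. Evidence comes from one producer line, so confirm free Cre by western blot beside a pilot batch. Then rank the peptides at equal free Cre doses, with and without about 50 µM chloroquine for endosomal escape, checking toxicity first.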